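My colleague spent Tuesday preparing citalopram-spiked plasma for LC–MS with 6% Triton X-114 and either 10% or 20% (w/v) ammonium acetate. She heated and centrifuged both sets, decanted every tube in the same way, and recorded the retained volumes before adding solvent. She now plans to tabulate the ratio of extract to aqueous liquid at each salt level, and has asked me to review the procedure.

Identical handling may have isolated different things in the two sets. At 10% salt, the surfactant is expected at the bottom, where decanting works. At 20%, it can rest on a second aqueous layer that stays in the tube during pouring. Her high-salt volumes may therefore include salt solution, which would look like a larger surfactant phase. The diluted samples cannot settle the question, and there is no standard volume to subtract.

She should prepare fresh tubes and count the layers at both concentrations, since the evidence for this behavior is narrow and its onset between 10% and 20% is unknown. Wherever three appear, she should decant and measure the top liquid, Vupper. She should then put a microsyringe tip on the tube floor, slowly collect the bottom liquid, and record it as Vlower. The viscous remainder, measured before any solvent goes in, is Vs.

The ratio for her table is Vs/(Vupper + Vlower), with Vlower equal to zero in two-layer tubes. A second spin of each isolated phase will help reveal any water she missed.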